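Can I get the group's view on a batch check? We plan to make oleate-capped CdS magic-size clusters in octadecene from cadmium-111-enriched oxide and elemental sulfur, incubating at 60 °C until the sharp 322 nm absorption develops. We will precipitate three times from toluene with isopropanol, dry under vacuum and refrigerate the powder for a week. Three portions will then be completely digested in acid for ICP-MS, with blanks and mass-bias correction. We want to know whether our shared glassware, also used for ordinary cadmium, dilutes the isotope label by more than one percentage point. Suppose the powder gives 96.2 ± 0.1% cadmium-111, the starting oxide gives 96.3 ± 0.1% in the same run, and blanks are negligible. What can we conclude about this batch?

The powder reads 0.1 percentage point below the oxide. Treating your uncertainties as independent standard uncertainties, the difference carries about 0.14 point, so it is indistinguishable from zero and has an upper limit near 0.4 point at roughly 95% confidence.

Ordinary cadmium contains about 12.8% cadmium-111. Lowering your label by a full point would therefore require about 1.2% of the cadmium in the powder to come from the glassware, and would give a reading near 95.3%. Your result is well clear of that.

Could the preparation hide such contamination? The clusters might rearrange, grow or exchange cadmium with leftover oleate during washing and refrigeration, but none of that changes the isotope inventory of a powder you digest completely. Precipitation should fractionate isotopes far too weakly to matter. Residual enriched precursor could flatter the result only if it stayed isotopically separate from the clusters, which is unlikely after sharing a warm reaction mixture, and three precipitations should remove much of it.

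On the measurement side, running the oxide alongside the powder makes remaining mass bias largely cancel. Negligible blanks argue against meaningful carryover or contaminated acid. Tin or indium interference would tend to inflate other cadmium masses and make the label look worse, while molybdenum oxide could add at mass 111 but has no evident source here. An error that happened to conceal a whole point would be quite a coincidence.

Your three portions show how consistent this powder is, though they remain samples of one synthesis. They do not establish that the glassware will always be equally clean, or that the clusters kept their structure, but your question needs neither.

On those numbers, I would accept the batch without further isotope testing and report no detectable dilution, with any loss of label below about 0.4 percentage point. I am very confident that the shared glassware did not dilute this batch by more than your one-point limit.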